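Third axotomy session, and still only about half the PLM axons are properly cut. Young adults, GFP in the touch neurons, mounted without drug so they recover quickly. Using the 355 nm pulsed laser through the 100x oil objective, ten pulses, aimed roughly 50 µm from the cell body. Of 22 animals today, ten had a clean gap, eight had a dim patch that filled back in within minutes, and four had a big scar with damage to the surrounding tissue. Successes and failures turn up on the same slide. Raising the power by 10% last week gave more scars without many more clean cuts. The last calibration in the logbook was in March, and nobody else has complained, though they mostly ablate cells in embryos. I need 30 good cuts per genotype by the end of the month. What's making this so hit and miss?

Most likely the axon is slightly out of the laser's focus when you fire, because undrugged worms twitch and a micron is enough to miss. The dim patches that refill are bleached, intact axons, while the scars probably reflect hits on neighboring tissue. More power won't fix either.

Return to the original power and mount a few worms on 10% agarose with about 0.5 µL of 0.1 µm polystyrene beads. Cut only the PLM nearest the coverslip, since depth degrades the focus, and refocus immediately before firing. Use bursts of two or three pulses, stopping once a gap opens.

The other suspect is an offset between the laser and imaging focus, which embryo ablations would tolerate better. Before your next session, fire at low power at a coverslip coated with marker ink. If the smallest hole isn't on the crosshair and in the image plane, have the laser realigned. If identical shots give uneven holes, have its output checked.

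If that passes, compare ten bead-mounted worms with ten in 1 to 5 mM levamisole. Better cutting with the drug confirms movement and gives you a fallback, provided you treat all genotypes alike and can accept slower recovery.

Count only gaps that persist at five to ten minutes. Even at today's rate, about 70 animals per genotype should give you 30 cuts, plus extras for recovery losses.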